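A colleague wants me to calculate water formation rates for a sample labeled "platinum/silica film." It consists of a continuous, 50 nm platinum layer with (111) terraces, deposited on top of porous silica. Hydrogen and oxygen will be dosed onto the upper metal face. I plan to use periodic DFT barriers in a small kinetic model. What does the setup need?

The main step is to model the surface that the gas actually meets, which is an exposed Pt(111) terrace. The silica lies 50 nm below it and doesn't belong in my cell.

If a weakly bound porous film lay above the adsorbates, as bilayer silica does on ruthenium, pinning it sideways could change the barriers considerably. I would then carry both pinned and relaxed versions through the kinetics. Here nothing covers the transition states, and molecules arrive and leave without crossing a film. Ordinary relaxation is right for this bare metal.

I'll build a platinum slab, hold its lower layers at bulk positions, and relax the upper layers and adsorbates. After checking slab thickness and k-point convergence, I'll optimize the endpoints and run nudged elastic bands for the dissociation and water-forming steps. Each saddle should have one imaginary frequency along the reaction direction.

Then I'll convert the barriers to rate constants, add direct adsorption and desorption, and solve a single kinetic model at my colleague's temperatures and pressures.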